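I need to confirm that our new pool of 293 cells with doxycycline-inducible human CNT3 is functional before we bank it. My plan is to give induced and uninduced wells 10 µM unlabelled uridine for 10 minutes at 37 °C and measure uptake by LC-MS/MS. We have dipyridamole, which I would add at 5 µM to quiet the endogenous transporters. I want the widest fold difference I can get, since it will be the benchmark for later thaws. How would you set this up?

Use 50 nM nitrobenzylthioinosine (NBMPR), a selective ENT1 blocker, in place of the dipyridamole.

Dipyridamole blocks ENT1 and ENT2, so you would expect it to lower your background. In this assay it does the opposite. At 5 µM it nearly quadruples the uninduced signal while roughly doubling the induced one, which halves the induced/uninduced ratio. Your induced wells would look stronger, yet your benchmark would be narrower than with no inhibitor at all.

Prepare replicate induced and uninduced wells, and add the NBMPR to both sets together with the 10 µM uridine. Keep your 10 minutes at 37 °C, measure uridine as planned, and divide the induced signal by the uninduced signal. NBMPR raises the induced reading and leaves the controls about as low as they are without inhibitor. With working inducible CNT3, these conditions give a ratio of a little over twentyfold.

If you have no NBMPR, there is no need to delay banking. Leave the inhibitor out, which gives nearly as good a ratio, and use that same condition for every later thaw.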